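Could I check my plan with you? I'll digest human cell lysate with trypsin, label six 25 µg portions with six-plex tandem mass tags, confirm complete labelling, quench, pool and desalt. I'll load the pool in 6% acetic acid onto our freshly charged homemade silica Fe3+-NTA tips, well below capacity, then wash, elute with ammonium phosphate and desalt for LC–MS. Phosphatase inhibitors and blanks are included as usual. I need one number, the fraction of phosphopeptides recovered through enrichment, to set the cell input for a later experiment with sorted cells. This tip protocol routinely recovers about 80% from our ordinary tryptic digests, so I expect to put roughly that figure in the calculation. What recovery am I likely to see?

Your 80% comes from unlabelled peptides, so it carries over only if the tagged ones take the same route through the tip.

Phosphatase inhibitors protect the starting material, and your labelling check covers incomplete reaction. Hydroxylamine, buffer and spent reagent could interfere with the iron, but desalting should remove most of them. Fresh tips loaded well below capacity rule out saturation, and 6% acetic acid protonates most competing carboxyl groups while leaving phosphate able to bind.

What desalting cannot remove is the tag itself. Every free N-terminus and lysine now carries an extra 229 Da, including a bulky, basic piperidine group. The net charge in acid changes little, but the peptide is more hydrophobic and its positive charges sit in different positions. That could weaken capture if they pair with the phosphate or hinder its approach to the iron, sending phosphopeptides into the flow-through and wash. Spare capacity does not guarantee retention of weak binders. Tagged peptides could also stick to the support or plastic, where aqueous ammonium phosphate would release them poorly.

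Neither loss would show in your blanks, and the eluate could still look highly pure. Reporter ratios would look normal too, because all six channels are lost together. I therefore expect recovery below 80%, possibly well below, although the chemistry alone cannot supply a figure. The error would matter, since a recovery of 40%, for example, would double the cells you need.

Measure it once before sorting. Add a known amount of a varied, heavy-isotope, TMT-labelled phosphopeptide mixture to one aliquot of your pool before enrichment, and to a matching aliquot after elution. Use a load close to that of the sorted-cell experiment, and compare the standards' MS1 signals, normalised to the endogenous phosphopeptides. Set your cell input from that before-to-after ratio.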